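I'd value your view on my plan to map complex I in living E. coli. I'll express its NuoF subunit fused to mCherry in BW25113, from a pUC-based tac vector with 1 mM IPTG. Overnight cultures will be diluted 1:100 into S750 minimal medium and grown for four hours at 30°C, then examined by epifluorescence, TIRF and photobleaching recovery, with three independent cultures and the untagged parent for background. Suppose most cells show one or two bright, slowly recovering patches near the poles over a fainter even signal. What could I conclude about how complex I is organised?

What catches my eye is the pUC vector with a fully induced tac promoter. That means tens to hundreds of gene copies, even allowing for the lower copy number at 30°C, all driving one subunit of a thirteen-subunit complex. Its partners still come from the single chromosomal nuo operon, and native NuoF is competing for them.

Could most of the fusion nevertheless be in complex I? It would have to be made in amounts comparable to its partners. As a rough estimate, a cell has hundreds to a couple of thousand complexes, while four hours of this induction could give tens of thousands of fusion molecules. Most would have nowhere to assemble. NuoF is also a peripheral subunit that needs FMN, an iron-sulfur cluster and its neighbours, so I'd expect the surplus to stay in the cytoplasm or aggregate.

The nucleoid pushes aggregates towards the poles, where they typically form one or two bright bodies that exchange material slowly. That matches your patches, and soluble fusion would explain the faint even signal. TIRF wouldn't settle it, since an aggregate can lie close to the membrane. The untagged parent only measures autofluorescence, and three cultures would reproduce the same artefact.

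So I don't think you could conclude anything about complex I organisation. The patches would most likely be inclusion bodies, with any real membrane pattern hidden beneath the excess label.

I'd tag nuoF at its chromosomal locus, preserving expression of the downstream genes, ideally with a strictly monomeric fluorescent protein. Then I'd check that the fusion is intact, migrates with assembled complex I on a native gel, and supports membrane deamino-NADH oxidation, which distinguishes complex I from NDH-2. If membrane patches persist in that strain, their positions and recovery would be worth interpreting.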